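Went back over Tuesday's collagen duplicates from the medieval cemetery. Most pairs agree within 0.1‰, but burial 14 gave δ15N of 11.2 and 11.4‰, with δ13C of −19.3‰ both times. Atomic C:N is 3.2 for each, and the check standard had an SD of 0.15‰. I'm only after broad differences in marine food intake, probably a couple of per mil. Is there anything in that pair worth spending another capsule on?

No, I wouldn't spend another capsule on it. With an SD of 0.15‰ on single measurements, you'd expect duplicates to differ by about 0.2‰ quite routinely, so burial 14 is within ordinary analytical scatter. It only stands out because the other pairs happened to agree so closely. The matching δ13C values and C:N of 3.2, comfortably inside the accepted 2.9 to 3.6, give no reason to doubt the collagen either.

Report the means, 11.3‰ for δ15N and −19.3‰ for δ13C, and quote your precision from the check standard and the pooled duplicates. The gap is a tenth of the differences you're looking for, so a third measurement couldn't change your interpretation.

If you have capsules to spare, they would do more good on local animal and fish bone. In a C3 setting, those values suggest a mainly terrestrial diet, perhaps with a little marine food, but pork or freshwater fish can also raise δ15N. Look for δ13C and δ15N rising together across the cemetery as your best sign of marine intake.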